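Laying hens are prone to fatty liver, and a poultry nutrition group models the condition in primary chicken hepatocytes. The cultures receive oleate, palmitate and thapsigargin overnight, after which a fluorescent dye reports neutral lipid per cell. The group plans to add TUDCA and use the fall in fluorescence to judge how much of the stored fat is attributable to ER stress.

Let fatty acids alone produce signal F, which thapsigargin raises to S. Undoing the stressor's whole effect removes S − F, so the fractional fall is only (S − F)/S. When heavy palmitate makes F a large part of S, that ceiling is low. Rescue can also disappear completely, which this arithmetic alone does not explain.

It follows that F, S and the TUDCA-treated signal R must be measured across palmitate loads. Try 0, 50, 100 and 200 µM, since the range for chicken cells needs establishing. Evaluate rescue as (S − R)/(S − F) at the first load where S stands clearly above F.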